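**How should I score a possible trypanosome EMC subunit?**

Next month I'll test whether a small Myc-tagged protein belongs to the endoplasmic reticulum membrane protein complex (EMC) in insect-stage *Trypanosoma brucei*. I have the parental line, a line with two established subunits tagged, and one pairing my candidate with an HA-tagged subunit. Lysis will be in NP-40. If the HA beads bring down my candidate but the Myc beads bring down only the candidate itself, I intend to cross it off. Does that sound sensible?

**Best answer**

Keep it on your list. In this very complex, authentic subunits frequently give that pattern, with either tag.

Begin by solubilizing crude membranes in 1.5% digitonin and separating the intact complexes on a 4–12% native gel. Probe parental extract with each antibody too, and discount shared bands, since anti-HA can produce a convincing one without any tag.

Not every lab sees the same behavior, so divide one extract of your established pair between that gel and immunoprecipitations from each end. If they run together but precipitate only one way, you have seen your rule reject a known member.

Next, run the candidate alongside the HA-tagged subunit. Should it lack a native band, step the detergent concentration down before changing the tag or giving up. Even a crisp complex band can be missing a subunit.

Finally, confirm that the successful pull-down leaves an unrelated protein behind and recovers no candidate when HA is absent. With those controls clean and co-migration repeatable, call it a subunit.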